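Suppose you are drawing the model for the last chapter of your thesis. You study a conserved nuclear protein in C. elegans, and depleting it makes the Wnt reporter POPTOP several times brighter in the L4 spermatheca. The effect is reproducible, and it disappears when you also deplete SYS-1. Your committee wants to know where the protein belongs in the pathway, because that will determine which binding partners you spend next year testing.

Most of you would draw an inhibitory bar. But by that reasoning, you would also draw one for LIT-1, whose loss brightens this tissue two- to threefold. And LIT-1 activates the pathway by promoting POP-1 export! Here the multicopy reporter can climb as nuclear POP-1 accumulates. Its need for SYS-1 does not show that it behaves like an endogenous target.

So earn your arrow with two further observations. First, look at GFP::POP-1 and LIT-1::GFP in the spermatheca itself. More nuclear POP-1 with less LIT-1 points toward failed export. Second, ask what cells become. Give mothers the RNAi, and count their offspring's seam cells against the normal sixteen per side. If that number falls while nuclear POP-1 rises, your protein probably restrains POP-1 and may promote signaling. Now the export machinery is a sensible place to seek partners.

Keep the arrow dashed, because seam evidence is indirect and the link to brightness is correlative. Laboratories also disagree about this effect, so reduce lit-1 function yourselves and watch which way your reporter moves.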